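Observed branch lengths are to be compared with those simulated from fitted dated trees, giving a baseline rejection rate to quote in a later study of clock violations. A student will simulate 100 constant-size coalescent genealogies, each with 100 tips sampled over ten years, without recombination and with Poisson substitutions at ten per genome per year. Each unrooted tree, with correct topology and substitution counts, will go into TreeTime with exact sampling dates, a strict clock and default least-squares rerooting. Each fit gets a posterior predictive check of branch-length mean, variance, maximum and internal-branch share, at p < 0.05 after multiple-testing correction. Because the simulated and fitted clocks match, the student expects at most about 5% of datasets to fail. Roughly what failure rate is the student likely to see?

The clocks match, so real rate variation can't cause failures, and topology, dates and counts are exact. Correction handles the four statistics. Reusing the data for fitting usually makes a check conservative, so my first thought is under 5%.

But are the observed and simulated branches produced the same way? The observed counts are true durations plus one round of Poisson noise. TreeTime returns a single best-fitting tree, rather than posterior draws, and with about 99 adjustable node dates for 198 branches, its durations absorb perhaps half that noise. Branches without substitutions can collapse to almost nothing. Simulation then adds a full second round, so the replicates should be systematically more variable than the observations.

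Is that big enough to matter? With one or two substitutions per branch and roughly exponential durations, the extra variance is about 0.5 to 1, while the variance statistic fluctuates between replicates by about 0.3 to 0.8. That is a shift of one to two standard deviations, against a corrected threshold near 2.5. It would push some datasets over, though longer branches would weaken it, and we haven't been given the population size.

Then there's the root. The observations arose on the true rooted tree, but the replicates use a root and rate from root-to-tip regression, which treats tips sharing ancestry as independent. A misplaced root forces some branches to run the wrong way in time, squeezing them and stretching others. That can shift the variance, maximum and internal share, and the replicates inherit the error without any allowance for its uncertainty. Failing one statistic is enough.

So I'd expect more than 5%, plausibly a few tens of percent, though the size is uncertain. The student should also run the check on the true dated trees, which should fail at about 5% or less, and quote the TreeTime figure as that pipeline's measured false-alarm rate under a correct clock.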